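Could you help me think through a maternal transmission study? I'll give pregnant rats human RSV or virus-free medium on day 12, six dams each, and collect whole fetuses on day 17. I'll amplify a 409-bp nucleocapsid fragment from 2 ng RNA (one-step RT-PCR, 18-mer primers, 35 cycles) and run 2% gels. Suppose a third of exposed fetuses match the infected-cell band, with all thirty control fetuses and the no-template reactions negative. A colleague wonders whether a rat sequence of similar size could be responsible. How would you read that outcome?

I picture myself as a rat transcript in one of these fetuses. After extraction, I spend the reverse transcription step at a fairly permissive temperature, where an 18-mer could bind me imperfectly. If the other primer also catches my copy, I have 35 cycles in which to become visible. But I would need both sites about 409 bases apart, and I would meet the same primers and temperatures in all thirty control tubes. Appearing in a third of exposed fetuses and no controls would require me to be strongly induced by maternal infection as well as coincidentally the right size. That is possible but unlikely.

If I am instead viral RNA, could I have arrived during dissection? Five days after inoculation I could be in the dam's lungs, but reaching a fetus during collection requires transfer on instruments or in fluids. Removing the uterus before opening the chest, using fresh instruments and rinsing each fetus makes that route minor.

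I would read the bands as RSV RNA in exposed fetuses, supporting maternal transmission in about a third of them. The negative controls answer your colleague's concern well, and sequencing a few bands would confirm identity cheaply. The bands alone would not establish replicating virus.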